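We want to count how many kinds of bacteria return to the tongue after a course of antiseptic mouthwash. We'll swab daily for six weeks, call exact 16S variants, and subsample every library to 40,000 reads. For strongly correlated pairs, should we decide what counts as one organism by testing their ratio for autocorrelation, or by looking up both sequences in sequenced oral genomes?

Unequal depth is the usual worry with richness, but your subsampling takes care of that. I'd think more about asking shared timing to reveal a shared origin. Anything recovering under common conditions may keep pace with its neighbours, and a mixed population can change its makeup as it regrows.

Two species returning to the same crevices might thus look like one, lowering your count. Strains with different proportions of the same two gene copies might return at different speeds, making one species look like two.

Take the genome route. Memoryless scatter around a constant ratio doesn't prove that variants occupy one cell, and slow drift doesn't disprove it. Classify each correlated pair, then record each variant's best full-length match in whole genomes of both taxa and their close relatives. A database with one 16S sequence per species won't do. Merge tight pairs found exactly at separate loci in one genome, and separate those that fit different taxa closely and each other's genomes poorly. Close pairs never found together stay undecided, because draft assemblies often collapse copies, so give richness with them both merged and split.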